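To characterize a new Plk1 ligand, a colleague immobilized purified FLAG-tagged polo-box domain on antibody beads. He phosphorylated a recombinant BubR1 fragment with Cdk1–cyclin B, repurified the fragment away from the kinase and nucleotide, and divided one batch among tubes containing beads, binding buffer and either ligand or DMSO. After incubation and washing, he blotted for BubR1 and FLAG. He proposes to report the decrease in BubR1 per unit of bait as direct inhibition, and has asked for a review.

The usual approach treats lost BubR1 as blocked binding, and its flaw is that BubR1 also lets go when its priming phosphate disappears. That matters when living mitotic cells receive the compound. There, inhibiting Plk1 probably lowers Cdk1 activity, and recovery can fall by a third to more than half without competition, even with nocodazole and okadaic acid. Such experiments call for phosphorylated PBIP1/CENP-U as the reporter and a compound-resistant bait as the control.

Here, however, the fragment was phosphorylated and repurified before it met the ligand. The tubes contain no kinase, phosphatase or feedback loop, and all received the same batch. The ligand cannot change priming, so his analysis is appropriate. He can finish in the ordinary way.

1. He should confirm that the tubes contained equal amounts of fragment, beads and DMSO, and were washed identically.
2. He should use exposures within the linear range and subtract local background. Beads without bait will show how much nonspecific BubR1 binding to subtract as well.
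3. For every tube, he should calculate R = bound BubR1 / recovered FLAG bait, which corrects for uneven bead recovery.
4. He should then calculate percent inhibition as 100 × [1 − R(ligand) / R(DMSO)].
5. He should repeat the assay independently and report the spread. If he wants an IC50, he can fit a concentration series within the ligand's soluble range, stating the protein concentrations used.

He needs neither another partner nor a mutant to rule out lost priming, and he can describe the result as direct inhibition of binding between purified proteins.

The question would reopen if he began dosing cells. The indirect loss is thinly documented and has not appeared consistently across laboratories, so at that stage he should look for it himself by checking whether a resistant bait loses BubR1.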